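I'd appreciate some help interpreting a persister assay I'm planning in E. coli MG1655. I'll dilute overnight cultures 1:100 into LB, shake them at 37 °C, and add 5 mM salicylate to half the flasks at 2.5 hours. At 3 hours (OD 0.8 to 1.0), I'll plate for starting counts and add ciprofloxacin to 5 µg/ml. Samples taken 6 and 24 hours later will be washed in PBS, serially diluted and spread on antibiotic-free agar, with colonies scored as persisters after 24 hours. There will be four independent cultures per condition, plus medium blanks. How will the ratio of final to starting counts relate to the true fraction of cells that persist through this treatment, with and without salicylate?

I'll follow the cells from the starting plate onward. Each flask supplies its own denominator, so if salicylate slows growth, the lower starting count is already accounted for.

During treatment, could resistant mutants multiply and pass as persisters? They would have to grow at 5 µg/ml ciprofloxacin, roughly 300 times the MG1655 MIC. Single mutations typically raise the MIC only to a few tenths of a µg/ml, and salicylate-induced efflux adds perhaps two- to fourfold. Growth would need several mutations together, which is very unlikely among a few hundred million cells per ml. Ciprofloxacin also stays active for the full 24 hours, so the few single mutants present cannot take over.

Next come washing and plating. Some survivors will be lost with the supernatant, but probably tens of percent at most, which is small on a logarithmic killing curve. Washing, dilution and diffusion into the agar should take residual drug well below inhibitory levels. Finally, survivors must repair their DNA and resume growth. A few may be too slow to score, but 24 hours should capture most, and those that die on the plate have not persisted in the sense measured here.

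I therefore expect the ratio to track the true persisting fraction closely, perhaps slightly underestimating it, both with and without salicylate. A severalfold difference between conditions would reflect a real difference in survival. The 6 and 24 hour values may differ because persisters also die slowly, so I would compare conditions at each time.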